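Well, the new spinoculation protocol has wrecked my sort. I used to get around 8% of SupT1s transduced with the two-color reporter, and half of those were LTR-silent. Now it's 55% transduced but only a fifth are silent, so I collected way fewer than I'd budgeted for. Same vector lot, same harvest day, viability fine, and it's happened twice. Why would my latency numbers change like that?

Most likely you now have multiple integrations per cell, and one active provirus masks any silent ones. By Poisson statistics, about 4% of transduced cells carry multiple copies at 8% transduction, versus 35% at 55%. That alone would lower your silent fraction from half to about 40%.

Reaching 20% takes something more. Uneven susceptibility would concentrate copies in some cells, and if your reporter encodes Tat, extra copies may supply enough to switch on otherwise silent proviruses. The spin itself, or any newly added polybrene, might also affect LTR activity. The dose effect may not hold for every reporter and cell line, so check it in yours.

Next time, spinoculate a twofold dilution series down to 1:32 alongside your old protocol, and plot the silent fraction against percent transduced. About tenfold less virus should bring you near 8%. If the silent fraction recovers at matched transduction, it was dose. If it stays low, go back to the old method. Either way, aim for 5 to 10%, scale up the cell number, and compare latency only at similar transduction levels.

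Check the sort report too, because a fifth of 55% is 11% of all cells, versus 4% before. You should have had more silent cells per cell sorted, unless you stopped at a fixed number of transduced events or budgeted on half being silent. Otherwise, look at aborts and whether brighter cells have outgrown your gates and compensation. I wouldn't pool these sorts with the earlier ones, since their copy numbers probably differ.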